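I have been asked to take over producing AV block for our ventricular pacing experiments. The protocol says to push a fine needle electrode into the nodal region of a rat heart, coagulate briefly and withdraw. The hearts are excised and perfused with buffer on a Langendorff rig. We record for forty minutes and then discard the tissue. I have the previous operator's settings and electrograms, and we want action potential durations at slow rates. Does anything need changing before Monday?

These recordings arise when heat interrupts the node, leaving the atria at their own rate while the ventricles fall into a slow escape rhythm that I can override by pacing. I need that separation to hold for one session.

When would the needle worry me? In a living rat, it can bond to the muscle while energized and tear a hole on the way out, so the animal bleeds to death. For recovery surgery I would lay a rounded 0.8 mm tip on the surface between the fat pad and aorta.

My hearts, though, are already on the rig. There is no blood volume to lose, and the reservoir supplies the coronaries through the aortic cannula. A little buffer seeping from the needle track cannot cause that death.

I will use the needle as written, keeping away from the aortic root to preserve perfusion pressure. Ablation results vary among labs, so I will verify AV dissociation before pacing and again at the end of each recording.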